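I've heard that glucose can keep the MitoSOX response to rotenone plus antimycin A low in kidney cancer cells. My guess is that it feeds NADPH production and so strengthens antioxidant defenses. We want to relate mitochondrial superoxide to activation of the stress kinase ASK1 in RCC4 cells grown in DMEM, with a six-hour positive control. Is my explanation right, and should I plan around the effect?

Plan around it, yes. In some renal carcinoma lines, those inhibitors raise MitoSOX greatly without glucose and barely with it, while withdrawal alone does little. Your explanation is possible but hasn't been established. Glucose might instead alter how cells take up or report the dye.

The effect isn't seen uniformly across labs, so test RCC4 with vehicle and inhibitors in both media. Remove dead cells from the analysis with a spectrally separate stain, then compare medians within each medium. Make glucose-free your default control, switching back if the glucose-fed cells respond clearly.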